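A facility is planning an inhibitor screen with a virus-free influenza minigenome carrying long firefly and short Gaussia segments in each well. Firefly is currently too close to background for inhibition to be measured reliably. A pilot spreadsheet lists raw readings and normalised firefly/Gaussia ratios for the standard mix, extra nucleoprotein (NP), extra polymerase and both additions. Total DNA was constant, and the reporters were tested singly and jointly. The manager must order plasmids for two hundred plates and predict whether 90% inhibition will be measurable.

Question 1. Can the order be based on any mix that improves the ratio?

Answer. It cannot. The ratio is R = (joint firefly / joint Gaussia) / (single firefly / single Gaussia), so it can rise when single firefly falls. Extra polymerase without NP may improve R while dimming firefly, which would shrink the screen's usable range.

Question 2. How should the mix be chosen?

Answer. Divide raw firefly in each mix's joint wells by that in the standard joint wells, and require a reproducible value above one. Expect polymerase plus NP to do best, so budget for extra NP even if it did nothing alone. This expectation rests on limited evidence, so confirm it in repeat pilots before ordering.

Question 3. How is the measurable range predicted?

Answer. Take the chosen mix's background-subtracted firefly signal from joint wells and multiply it by 0.1. That remainder must clearly exceed the scatter among background wells. Never estimate the signal by multiplying the old counts by the fold change in R, which measures balance only.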